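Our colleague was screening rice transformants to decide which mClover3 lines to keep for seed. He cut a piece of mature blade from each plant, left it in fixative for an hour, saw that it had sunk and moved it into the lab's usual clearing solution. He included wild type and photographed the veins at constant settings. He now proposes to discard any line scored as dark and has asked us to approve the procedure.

He should keep every plant for now. Briefly fixed mClover3 can lose its fluorescence in ClearSee, so a good line could look negative. Sinking does not establish adequate fixation, and wild type measures only background.

The repeat needs two changes together. He should scrape the upper surface two or three times with a razor, keeping it wet, and extend fixation to three hours. The 5 mm pieces belong in freshly prepared 4% formaldehyde containing 0.1% Silwet L-77, at room temperature, under a vacuum broken and restored five times at first and every quarter hour afterwards. Two one-minute phosphate-buffered saline washes follow, then up to four weeks in ClearSee, refreshed every one to three days.

Other screens will need their own treatment. While mTurquoise2, mKOκ and tdTomato require just 1.5 hours, mNeonGreen calls for live imaging because neither scraping nor overnight fixation rescues it adequately.

Support for these conditions is qualitative. Before rejecting lines, he should confirm that shallow cells stay bright across live scraped, fixed and cleared samples of a known positive leaf, imaged identically.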